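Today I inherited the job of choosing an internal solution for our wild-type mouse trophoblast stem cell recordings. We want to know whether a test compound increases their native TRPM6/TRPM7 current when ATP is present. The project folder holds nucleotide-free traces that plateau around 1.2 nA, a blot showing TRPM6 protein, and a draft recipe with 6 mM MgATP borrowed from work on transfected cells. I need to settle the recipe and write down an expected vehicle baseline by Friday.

My first impulse is to write down 1.2 nA, since the blot shows TRPM6. But that borrows the MgATP insensitivity reported after overexpression. Endogenous TRPM6 only about doubles the half-inhibitory concentration, from 1.5 to 3.2 mM.

So I should calculate 1.2 nA / (1 + (6/3.2)^1.8), which is about 0.3 nA. The draft recipe would cost me three quarters of the current, even with free Mg2+ held constant.

What does the question need? If the compound relieves MgATP inhibition, I want a measurable baseline with room to rise, which means working near the IC50. Putting 3 mM into the same equation gives a little over 0.6 nA. I will propose that.

It is still only an estimate from a fitted curve. I will alternate 0 and 3 mM pipettes with matched free Mg2+, wait about 400 seconds, and compare outward currents at +80 mV. If the ratio is far from one half, I will run a titration and refit. Cell numbers can wait until I have the mean and scatter at the final concentration.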